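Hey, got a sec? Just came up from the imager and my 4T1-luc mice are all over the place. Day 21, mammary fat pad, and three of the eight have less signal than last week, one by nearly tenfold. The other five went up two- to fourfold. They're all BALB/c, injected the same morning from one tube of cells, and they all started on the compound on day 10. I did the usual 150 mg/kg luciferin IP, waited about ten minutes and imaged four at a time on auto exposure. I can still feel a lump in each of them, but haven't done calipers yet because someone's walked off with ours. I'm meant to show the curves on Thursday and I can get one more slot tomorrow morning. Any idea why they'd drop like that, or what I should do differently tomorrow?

My bet is missed IP injections, since luciferin in the gut or under the skin can easily cost you tenfold. Necrosis is also common in 4T1 by day 21, and a real response or immune selection against luciferase is possible.

Tomorrow, use fresh luciferin, inject all eight subcutaneously at 150 mg/kg, and image every two to three minutes for about 30 minutes. Compare peak flux in photons per second, which corrects for auto exposure. Shave over the tumors, and flag the route change on your curves.

If the three recover relative to the others, it was delivery. If they stay dim, borrow calipers: shrinking lumps suggest regression, while growing ones suggest necrosis or reporter loss. On Thursday, show individual curves with both scans, alongside tumor volumes.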